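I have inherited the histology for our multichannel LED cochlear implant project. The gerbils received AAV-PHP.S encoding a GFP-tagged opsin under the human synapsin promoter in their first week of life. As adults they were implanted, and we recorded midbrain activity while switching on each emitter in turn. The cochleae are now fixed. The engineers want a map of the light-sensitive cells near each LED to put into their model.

My first thought is to map only the ganglion, but that assumes the promoter keeps the opsin in neurons. With this capsid in newborn gerbils, most inner hair cells may express it as well, giving each LED a second possible target. The evidence is narrow, so our own tissue must decide.

Would our usual thin cuts along the modiolus tell me? They cross the hair cell row and leave me a handful of cells per turn. I need the row lying within the slice, together with the neurons supplying it. I will therefore decalcify and cut 220 µm vibratome slices at right angles to the modiolus.

I will stain GFP, calretinin for hair cells and parvalbumin for neurons, then clear and take confocal stacks. A hair cell counts as positive if it exceeds mean non-neural background by two standard deviations. The engineers will get total and positive densities for both populations in every turn, alongside untreated values.

Expression alone cannot tell me which cells drive the recordings. For that I would compare ears whose hair cells were ablated with kanamycin.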